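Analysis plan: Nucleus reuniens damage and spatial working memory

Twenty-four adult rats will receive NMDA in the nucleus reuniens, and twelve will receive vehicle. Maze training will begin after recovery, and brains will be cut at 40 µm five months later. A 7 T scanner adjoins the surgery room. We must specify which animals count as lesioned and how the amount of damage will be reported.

Lesions are conventionally traced on cresyl violet at low magnification, but stained glia obscure their borders. This captures about half the neuronal loss, probably less at five months, and reveals failures only after training.

We will therefore acquire T2-weighted images one hour after infusion, when hyperintensity is largest and vehicle produces almost none. Bright volume will equal summed area multiplied by slice spacing. Rats below a cutoff, fixed beforehand from pilot NMDA and vehicle scans matched to histology, will be excluded before training. Bright volume will serve only for screening, since it averages about five times the final lesion and varies too much between animals to correct.

Reported damage will come from NeuN immunostaining. From a random start, we will outline the neuron-free zone, including gliosis, on every fourth section and multiply summed area by 0.16 mm. We will sample more densely if the Gundersen-Jensen coefficient of error exceeds 7%.

Because findings differ among laboratories, the pilot must also compare both stains on adjacent sections.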